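"The steroid is inactive," you might say, when it fails to make purified rat insulin-producing cells divide. But ask when dosing began. After nearly a week without serum, these cells are alive yet no longer respond, whereas they do respond to an early start. Nobody knows why.

Or take Haemophilus bacteria moved into broth lacking the nutrient heme. Sensitive strains from a meagre starter culture grow normally at first, yet give erratic RNA, probably because their stores are running out. In both cases, what came before the assay shapes its answer.

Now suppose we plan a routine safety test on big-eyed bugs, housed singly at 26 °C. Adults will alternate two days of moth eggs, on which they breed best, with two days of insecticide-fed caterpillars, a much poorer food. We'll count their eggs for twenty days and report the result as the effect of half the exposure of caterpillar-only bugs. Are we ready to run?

Look at what precedes each exposure. One group has been dining well, and a physiological state can survive a change of dish. Those egg days are our starter culture, our week in the incubator, and appetite is the response they may alter. We could end up declaring half a dose harmless after delivering far less. Nor can we just start earlier, as with the rat cells, because this history recurs every cycle.

Another predatory bug, Orius, eats only about a third as much poor prey between rich meals, probably coasting on reserves. Half the time then means roughly 15% of the intake. Suspect that here, and pilot several cycles first. Offer both groups the same surplus, count survivors at each switch, and correct with predator-free dishes. Then report measured consumption, keeping caterpillars alone as your worst case.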